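How much of a drink does an athlete retain? Subtract urine from intake, you might say. But concentrated milk drinks can leave unabsorbed carbohydrate holding water in the bowel. That water departs in stool, and your subtraction scores it as retained, flattering the stronger drink.

And how much parasite DNA is in an extract of freshly collected Eimeria? Measure the DNA, you might say. Yet hardly any may be the parasite's, probably because DNA from host and bacteria persists through cleaning. Both times, you measured several things together and reported them as one.

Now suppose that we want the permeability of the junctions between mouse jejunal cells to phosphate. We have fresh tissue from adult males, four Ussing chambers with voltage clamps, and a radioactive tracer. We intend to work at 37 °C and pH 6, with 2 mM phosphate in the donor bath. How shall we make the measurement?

If you just collect what gets absorbed, you have lumped things together again. Diffusion between cells is your retained water, or your parasite DNA. Transport through cells is your stool water, or your foreign DNA, and it will make the junctions seem too permeable.

You may object that the carrier is scarce and long since saturated. But a small, fixed flow can still exceed a smaller leak. This tissue favours absorption at 2 mM, while at 70 mM diffusion swamps the difference.

We can't collect the unwanted part separately, as we could stool, so we exploit diffusion's indifference to direction. Clamp matched pieces at zero voltage. Give one phosphate and tracer apically, the other basolaterally, with phosphate-free receivers. If the fluxes match, you may treat them as passive. If absorption is larger, estimate permeability by dividing the reverse flux by 2 mM.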